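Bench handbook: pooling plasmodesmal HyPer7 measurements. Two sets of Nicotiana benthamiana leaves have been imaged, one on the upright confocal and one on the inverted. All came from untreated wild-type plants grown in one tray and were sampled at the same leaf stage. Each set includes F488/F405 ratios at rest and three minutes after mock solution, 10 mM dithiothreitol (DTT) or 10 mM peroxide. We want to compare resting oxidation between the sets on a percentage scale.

DTT can oxidise HyPer7 when redox balance is altered, as with salicylic acid depletion or peroxidase overexpression. These plants are all untreated wild type, where DTT gives a sound plasmodesmal minimum, so calibrate as usual.

1. Take each set's DTT ratio as Rmin, noting the expected drop below mock, because this marks the reduced end.
2. Take its peroxide ratio as Rmax, because this dose saturates the sensor here.
3. Calculate 100 × (R − Rmin)/(Rmax − Rmin) separately for each microscope, because instruments scale ratios differently.
4. Compare the resulting indices directly, since they now share a scale.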